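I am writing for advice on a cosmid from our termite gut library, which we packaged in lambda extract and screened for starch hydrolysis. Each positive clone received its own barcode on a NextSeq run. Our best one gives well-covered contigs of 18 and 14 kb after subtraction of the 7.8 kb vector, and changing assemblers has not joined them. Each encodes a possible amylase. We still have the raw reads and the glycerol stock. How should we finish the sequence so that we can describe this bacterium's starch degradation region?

First establish whether there is a single region to finish. Your cosmid could be a circle running through vector, one insert, another vector and a second insert. Short-read assemblers fold identical backbones together, and subtracting vector leaves what looks like a simple gap. The amylases might then belong to different gut organisms.

Having 32 kb of insert does not decide the matter. Lambda accepts about 38 to 52 kb overall, and your alternatives measure 39.8 and 47.6 kb.

1. Restreak the stock and prepare DNA from one colony, because a mixture of two clones can imitate this arrangement.

2. Search the unfiltered reads for contig ends that continue into vector. An interrupted insert gives two, while separate inserts give four. Recheck with the purified clone if the original culture could have been mixed.

3. Calculate median vector depth divided by median insert depth within this barcode. A value near one suggests one backbone, and a value near two suggests two, although coverage bias can mislead. Both read checks rest on geometry and lack direct validation, so verify them with the next steps.

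4. Obtain long reads and assemble the entire circle without removing vector. This is the decisive step. Insist on individual reads that traverse each complete backbone and reach unique sequence on either side.

5. Choose an enzyme with one site per backbone and none elsewhere. Expect one fragment for a conventional cosmid or two for a double construct, with sizes adding up to the assembly length.

If the contigs connect without vector between them, annotate one insert. If backbones separate them, classify and annotate each independently, flag edge genes as possibly truncated, and subclone each amylase to test which accounts for the activity.

Gene order inside each contig is usable now. Pending resolution, report two contigs that may be one interrupted insert or independent fragments, with unknown linkage in the source DNA.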